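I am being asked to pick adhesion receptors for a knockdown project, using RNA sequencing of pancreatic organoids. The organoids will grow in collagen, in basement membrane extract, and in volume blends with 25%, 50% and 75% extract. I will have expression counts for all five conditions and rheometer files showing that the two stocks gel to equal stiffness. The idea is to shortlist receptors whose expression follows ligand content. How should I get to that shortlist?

A blend can be softer than equally stiff ingredients would suggest, so a gene that tracks extract content might be tracking mechanics. That could send our knockdowns after the wrong receptors. The softening occurs with dilute pig skin oligomeric collagen at 50% and 75% Matrigel. It is not established for other formulations, which means I need readings from ours.

Before sequencing, I will set a tolerable difference in storage modulus, G′, and request triplicates of both pure gels and every blend, including 25%. They must use the cultures' extract lot. Each should gel on the rheometer for 30 minutes at our gelling temperature, then be read at 1 Hz and 1% strain.

If the values agree within my limit, I can rank receptors with starting stiffness controlled, though fibril structure may still vary. If they disagree, I will ask for reformulated gels and fresh readings. If the recipes cannot change, I will hand over the shortlist with stiffness stated as a confound and will not call its entries ligand responsive.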